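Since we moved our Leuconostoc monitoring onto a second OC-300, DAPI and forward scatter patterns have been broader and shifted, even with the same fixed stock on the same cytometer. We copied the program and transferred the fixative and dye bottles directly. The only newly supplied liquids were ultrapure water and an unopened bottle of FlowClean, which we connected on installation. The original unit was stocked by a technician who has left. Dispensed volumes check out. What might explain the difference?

My best bet is the undiluted FlowClean. Neat or even at 10%, it can distort these patterns, probably because traces of its protease and detergent survive rinsing. Your technician may have diluted it, whatever the old bottle says.

1. Check the old unit's liquids against preparation and purchase records. In case it used bleach, try a chlorine strip and look for a thiosulfate quench. Compare port assignments too.
2. Replace the FlowClean with water, flush thoroughly, and run your fixed stock beside a bench-stained aliquot. Spike another aliquot with a little neat FlowClean to see whether it reproduces the distortion.
3. If the pattern recovers, wash with 1% FlowClean in ultrapure water, followed by two water rinses. Confirm that your Leuconostoc pattern holds and check the blanks, expecting a few percent carryover even then.

If it doesn't recover, try the old unit's water, then compare actual incubation temperature and mixing, which can differ despite identical programs.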